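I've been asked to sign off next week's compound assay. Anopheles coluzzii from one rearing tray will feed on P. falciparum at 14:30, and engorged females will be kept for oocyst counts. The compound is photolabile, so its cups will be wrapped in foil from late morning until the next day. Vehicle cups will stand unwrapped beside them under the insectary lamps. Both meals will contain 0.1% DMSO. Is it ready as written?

One arm gets a protective step that the other doesn't. A precaution meant for a reagent also acts on any living thing enclosed with it, and so becomes part of the treatment. Calling it handling doesn't keep it out of the result.

The foil shields the mosquitoes along with the compound. My first thought is that this only changes how readily they feed, which sorting would fix. But darkness around an afternoon meal raises both the proportion of A. coluzzii infected and their oocyst numbers, even when they feed at the same hour and take similar amounts of blood. No one knows how.

Since the treated cups are the dark ones, the error would work against the compound. We could discard a modest blocker, or even conclude that an inert compound encourages infection.

I won't sign until the vehicle cups are covered too. I'll specify darkness for all cups from 11:30, foil during the 14:30 feed, and identical opaque containers for about 18 hours afterwards, followed by the normal 12:12 cycle. Sorting will be equally brief for both arms, under the same dim light. Covering cups can alter the air inside, so I'll also ask for temperature and humidity readings from within the containers.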